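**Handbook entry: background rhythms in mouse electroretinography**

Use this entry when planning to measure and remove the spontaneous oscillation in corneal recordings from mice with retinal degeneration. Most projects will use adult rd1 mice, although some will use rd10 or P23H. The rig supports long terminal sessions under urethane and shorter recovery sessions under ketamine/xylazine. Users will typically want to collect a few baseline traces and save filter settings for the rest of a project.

1. **Collect baselines under the project's own anaesthetic.** This choice matters most. Adult rd1 mice show a corneal peak near 7-8 Hz, about 1 Hz wide, under urethane. Under ketamine/xylazine it is roughly 10-15 Hz and 5 Hz wide, so saved urethane settings are too low and too narrow.
2. **Match ages.** Under ketamine/xylazine, the rd1 centre rises from around 10 Hz in young mice to around 14 Hz at six months.
3. **For recovery work, inject ketamine (87.5 mg/kg) and xylazine (10 mg/kg) intraperitoneally.** Mice can breathe unaided. Allow about an hour, and note the 10% ketamine top-ups, because depth fluctuates with them. Leave out benzodiazepines, as diazepam shrinks and narrows the rd1 peak.
4. **Move breathing artefacts away from slow rhythms.** They can hide the rd10 and P23H rhythms near 5 Hz. Give intraperitoneal urethane (1.6 g/kg), and establish surgical anaesthesia and ventilation on 100% oxygen before giving pancuronium (0.4 mg/kg). Paralysis hides reflexes, so monitor heart rate and gas exchange, and supplement anaesthetic at any sign of arousal. Gradually reduce ventilation from 120 to 60 breaths per minute, placing the artefact at 1 Hz.
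5. **Record in darkness.** Average the spectra of five-second epochs and fit log power as a background plus Gaussian peaks, so that the background does not bias the centre or width.
6. **Check before transferring values between drugs in other strains or ages.** The rd1 shift is not a general rule. Record a few matched mice and a healthy control under each, logging heartbeat and breathing. Peaks tracking either are artefacts, and those shared with controls are not disease-specific. If the drugs agree, use the more stable one. Otherwise, keep their data separate.
7. **Try a tunable filter first.** Centre it on the median peak and cover the animals' spread. Success is not guaranteed, so confirm that the oscillation disappears.
8. **Label the saved settings with drug and age.** Neither drug has been shown to give the truer waking rhythm, so for awake projects, take the settings from awake recordings.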